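In sound-evoked fMRI of people with one-sided tinnitus and near-normal hearing, the same scans can give two answers. In at least one dataset, inferior colliculus responses are larger in patients than in controls with outlines hand-drawn for each person and the top 10% of voxels per condition. With one shared template outline and a voxel set fixed across conditions, the overall difference is no longer significant. If you run just one analysis, as is usual, you risk reporting a method-dependent result as a feature of tinnitus.

Changing the outline alone shifts the measured response in the left colliculus, whichever side the tinnitus is on, and it likely matters more than the voxel rule. The individual outlines overlap the template well but are larger. Controls shift too, but the shift looks bigger in patients. A group-specific bias is unproven: the template could instead shrink everyone's response proportionally, with patients starting higher. Which outline is more accurate is unknown.

By default, vary the outline separately from voxel selection before claiming a group difference.

1. Choose one voxel rule. A workable recipe, not known to be more accurate, is to take the outline's top 10% of voxels from each person's F-test of all sound conditions against silence, and express responses as percent change from those voxels' baseline. This gives the fixed set that connectivity analysis needs, but keeps only about three 2 mm voxels per template colliculus.
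2. Hold that rule and the statistical model constant, and extract each person's response from your existing images with both a template and an individual outline drawn blind to group.
3. Compare the two group differences by size and confidence interval, since significance can change while the estimate barely moves. If they agree, with intervals narrow enough to tell, report the result as robust to these outlines. Otherwise, report both estimates and treat the result as provisional.
4. Then hold the outline constant and compare per-condition with fixed voxel selection in the same way.

Not every group difference disappears. With the template and fixed voxels, the right colliculus still favours the opposite (left) ear less strongly in patients than in controls. Sensitivity to the outline is unproven outside the left colliculus and in other cohorts, so run the same comparison there rather than assume you are safe. Claim a difference in response size firmly only when it holds under both outlines and both voxel rules, and call it method-dependent when the estimates clearly disagree.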